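## A spared peak need not mean failure

In intracranial EEG-fMRI for focal epilepsy, sparing a confident map's strongest BOLD cluster predicts poor surgical outcome when no significant cluster is resected. When a weaker cluster is removed, outcomes are often good. Pooling these maps makes roughly four in ten failure predictions wrong, so keep them separate. Rates here count maps, and one patient can contribute several.

This is not a like-for-like comparison, because the patients and operations differ. Signal loss near electrodes may demote the important activation to a weaker cluster, but larger resections, removal of another map's peak, or chance could also explain the split.

## Screen and classify

Threshold each discharge type's positive responses at z > 3.1 and cluster P < 0.01. Let z1 and z2 be the peaks of the two strongest clusters. Medium confidence requires 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence requires 0.025·z1 + 0.080·(z1 − z2) > 0.302. Keep maps reaching at least medium confidence, expecting to lose about half. Unscreened maps predict failure unreliably.

Compare each map with the coregistered cavity. It is fully concordant if the strongest peak lies inside, and partially concordant if that peak lies outside but within 2 cm and its cluster overlaps the cavity. It is partially discordant if the strongest cluster is spared but another is resected, and fully discordant if none is resected.

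Compare only fully concordant with fully discordant maps, using Fisher's exact test on Engel I–II versus III–IV after more than a year. Expect about 40% of retained maps to be partial and receive no prediction.

## How far it holds

This holds retrospectively in adults scanned at 3 T, so validate it before predicting for individuals. Pooling can still work in scalp EEG-fMRI.

Results differ between labs, so anyone predicting outcomes should first tabulate their own screened cases for full and partial discordance, counting each patient once and noting resection size. Consider pooling only if both groups consistently do badly, and withhold failure predictions if fully discordant cases often do well or are too few.

For puzzling cases, first try examining the patient's other confident maps for an unresected focus, varying the threshold, and noting whether resected weaker clusters adjoin electrodes. Proximity alone cannot prove artefact, since electrodes and surgery both target the suspected focus.

## What to report

Read full discordance as a warning of poor outcome, and expect good outcomes for only about half of fully concordant maps. By default, screen the maps, compare the extremes, and report both partial categories separately as indeterminate.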